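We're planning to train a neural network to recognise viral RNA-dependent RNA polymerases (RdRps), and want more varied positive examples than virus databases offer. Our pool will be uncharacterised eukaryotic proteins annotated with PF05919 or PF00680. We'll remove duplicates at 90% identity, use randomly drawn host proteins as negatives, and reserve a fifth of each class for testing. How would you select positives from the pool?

Your labels would be another model's predictions. Any wrong examples that shaped the first model are then handed down to the second, and a test set labelled in the same way will reward the inherited error.

The earlier models here were built from alignments that have included maturases and other relatives of reverse transcriptase (RT). Because RTs are plentiful in eukaryotes, they could make up much of your pool. Your network could learn to call them viral while showing excellent test accuracy.

Taking only the top scorers won't reliably help, since a strong match to either profile doesn't establish RNA viral origin. Go back to the source alignments and reconstruct their phylogenies. Where characterised members reveal both an RdRp group and an RT group, build one profile per group and score the whole pool against both. Keep proteins with the higher bit score on the RdRp side. Run known examples of each enzyme, withheld from profile building, to find the range of ambiguous differences, and leave proteins in that range out of training.

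Next, exclude anything with a strong RT BLAST match or an RT-like PalmScan core. Accept the remainder as positives when they pass at least two further tests, such as a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp structure.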